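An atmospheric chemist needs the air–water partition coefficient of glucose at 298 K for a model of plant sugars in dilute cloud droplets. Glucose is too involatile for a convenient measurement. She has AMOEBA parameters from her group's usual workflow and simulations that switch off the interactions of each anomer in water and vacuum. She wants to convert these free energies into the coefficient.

A sugar's simulated hydration free energy comes largely from hydroxyl hydrogen bonds, whose strength depends on the oxygen quadrupoles that help describe lone pairs. The usual workflow multiplies these quadrupoles by 0.6 or 0.7, a correction tuned on small alcohols. Each hydroxyl loses roughly 1 kcal/mol, so glucose, with five, loses about 4–6.

The water-to-air concentration ratio is K = exp(−ΔG/RT). Every 1.36 kcal/mol changes K tenfold, so converting scaled results lowers it by three to four orders of magnitude.

She should therefore compare her oxygen quadrupoles with the gas-phase values, divide every affected component by any factor applied, add no hydrogen scaling, and rerun. From the switching-off free energies, ΔG = electrostatic(vacuum) − electrostatic(water) − van der Waals(water). She can then use 0.36ΔG(α) + 0.64ΔG(β) to estimate K.

The customary benchmark, about −25.5 kcal/mol, is itself uncertain, so she should also check for about 11 hydrogen bonds to water. The choice suits droplets below about 0.5 mol/kg. In syrupy, drying particles, full quadrupoles worsen already sluggish diffusion.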